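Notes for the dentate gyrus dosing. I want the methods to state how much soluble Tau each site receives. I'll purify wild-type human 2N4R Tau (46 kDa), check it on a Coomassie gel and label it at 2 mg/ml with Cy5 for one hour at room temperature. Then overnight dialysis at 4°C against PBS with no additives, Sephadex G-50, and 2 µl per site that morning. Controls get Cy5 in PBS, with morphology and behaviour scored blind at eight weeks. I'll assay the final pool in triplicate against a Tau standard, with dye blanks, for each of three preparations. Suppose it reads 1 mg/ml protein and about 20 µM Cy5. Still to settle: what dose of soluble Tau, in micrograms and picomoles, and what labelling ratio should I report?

The arithmetic depends on what the final pool contains, so I first want to know whether I can call it all soluble. Could the Tau have aggregated during labelling or overnight dialysis? A denaturing Coomassie gel would not settle that, and G-50 would pass monomer and large assemblies together in the void volume. To change the stated dose appreciably, though, something like a tenth or more of the protein would have to aggregate. Full-length wild-type Tau is very hydrophilic and highly soluble, and assembling it normally takes an inducer such as heparin or RNA, seeds, or prolonged agitation under favourable conditions. Here it spends an hour at about 43 µM at room temperature and a night in cold PBS, then is used that morning. Substantial aggregation is unlikely. Without reductant, its two cysteines may form some disulfide-linked dimers, but those remain soluble and leave the mass unchanged, so I would express the molar dose as monomer equivalents.

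Could the measurements themselves mislead me? Tau responds differently from albumin in protein assays, but a Tau standard deals with that, and the blanks cover dye interference. Leftover free Cy5 would inflate the labelling ratio, but dialysis followed by G-50 should leave very little. Because I am measuring the final pool, losses and dilution from the starting 2 mg/ml are already counted.

So 1 mg/ml divided by 46,000 g/mol is about 21.7 µM, and 2 µl contains 2 µg, or about 43 pmol. The dye contributes 40 pmol, and 20 divided by 21.7 is 0.92. I would report that each site received 2 µg of soluble Cy5-labelled Tau (about 43 pmol as monomer) in 2 µl of PBS, with an average labelling ratio of about 0.9 mol Cy5 per mol Tau.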